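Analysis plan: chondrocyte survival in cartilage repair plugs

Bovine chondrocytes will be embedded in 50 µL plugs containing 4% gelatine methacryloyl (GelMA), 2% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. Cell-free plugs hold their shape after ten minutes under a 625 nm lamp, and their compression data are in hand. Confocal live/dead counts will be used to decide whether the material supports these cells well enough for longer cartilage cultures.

The decision will rest on plugs kept cold until washing is complete. A firm plug can still hold most of its DMA as free monomer, which is much more toxic when warm. Bench curing and warm rinsing could therefore make us reject a usable material.

Freshly harvested cells will be added to cooled ink and cured at 4 °C. Each plug will receive two ten-minute washes in 3 mL of medium at 4 °C, then fresh medium, before reaching 37 °C. Blank plugs must withstand an hour at 37 °C to demonstrate crosslinking.

We will report live cells divided by total cells on days 0, 1 and 7, because immediate counts miss delayed death. Cold protection is supported only by limited fibroblast work, so we will include room-temperature plugs and check the cold tolerance of chondrocytes without DMA.

Time spent chilled before illumination will be fixed, since it can stiffen GelMA. Compression testing will be repeated for both processes before any difference is attributed to monomer exposure.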